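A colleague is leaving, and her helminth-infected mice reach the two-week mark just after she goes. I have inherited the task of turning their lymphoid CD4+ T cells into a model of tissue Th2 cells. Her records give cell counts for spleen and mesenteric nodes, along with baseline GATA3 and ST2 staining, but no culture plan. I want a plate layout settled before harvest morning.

I could easily fool myself with growth here. Ordinary polarization would fill the wells with GATA3+ cells, nearly all lacking ST2. Anti-CD3/CD28 is the main culprit, dragging down ST2+ percentage and number even when IL-33 is included. Worm antigen would not get me there either. These cells met their antigen in the mouse, and cytokines can finish the job.

Most wells will therefore be uncoated and receive only IL-2 (human, 100 U/mL) and IL-33 (mouse, 25 ng/mL), with no need for IL-4 or anti-IFN-γ. Each well of the 12-well plate gets 600,000 CD4+ cells in 1.2 mL of complete RPMI. I won't presort on ST2, since negative cells can gain it.

One side well will also get IL-25 plus TSLP at 25 ng/mL apiece, as adding either singly gains nothing. My controls will be IL-2 by itself and anti-CD3/CD28.

On day five I will rank conditions by how many GATA3+ST2+FOXP3− cells they contain, then assay the medium for amphiregulin. With only one infection model behind the approach, I want that confirmation.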